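A hasty reader, seeing unchanged gene expression in stimulated mouse intestine, would call the tissue unresponsive. Good RNA yields and steady reference genes seem to agree. In overnight culture, however, the lining's small projections, called villi, detach. The responding cells can be in these fragments, which are discarded with the medium.

In general, checks on retained material cannot vouch for what was removed. When the two differ, a negative result may describe only the leftovers.

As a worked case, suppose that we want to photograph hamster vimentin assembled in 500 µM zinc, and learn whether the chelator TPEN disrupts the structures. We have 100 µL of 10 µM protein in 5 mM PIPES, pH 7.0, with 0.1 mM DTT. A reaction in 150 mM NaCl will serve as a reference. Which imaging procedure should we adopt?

Begin by asking what each candidate method throws away, since structures that attach badly disappear whenever liquid is removed. Negative staining discards nearly the whole drop. Its grid is equivalent to the intestinal wall, and handsome NaCl filaments offer the same false reassurance as the reference genes. Zinc's large bundles probably depart with the liquid, as villi do. Even with fixation, little is visible before TPEN is added, so a real disruption could be overlooked.

Villi can be spun down, but the bundles are best left where they form and viewed with light. Mix 5 µL of protein and 5 µL of 1 mM ZnCl₂ on a slide, including a positive control at 2.5 mM final zinc. After 15 minutes under a coverslip, image unwashed by differential interference contrast, and confirm protein content with fluorescent vimentin. Give a matching assembled reaction 1 mM TPEN for 30 minutes, which should disorganise the fibres. Examine the NaCl reference by electron microscopy.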